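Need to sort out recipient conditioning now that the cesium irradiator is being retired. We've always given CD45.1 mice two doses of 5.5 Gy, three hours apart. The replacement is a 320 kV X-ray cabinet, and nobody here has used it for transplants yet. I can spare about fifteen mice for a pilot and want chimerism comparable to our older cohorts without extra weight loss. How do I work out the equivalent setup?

My best guess is two doses of 5 Gy, still three hours apart, using a well-filtered beam. X-rays at 320 kV are usually somewhat more damaging per gray than cesium, so carrying over the full 11 Gy risks extra gut toxicity and weight loss.

Settle the physics before using any mice. Run at 320 kV with the hardest filter available, ideally a tin, copper and aluminum (Thoraeus-type) filter, since 2 mm aluminum alone passes soft photons that raise skin and bone dose. Fix the shelf height, commonly 50 cm from the source, and aim for roughly 1 Gy per minute. Ask a medical physicist to measure dose in a mouse phantom inside your actual pie cage, including the edge positions. Use a turntable if you have one, and always warm up the tube.

I'd then give five mice each 2 × 4.5, 2 × 5 and 2 × 5.5 Gy. If you only have the aluminum filter, lower each fraction by 0.5 Gy. Match the old cohorts for age, sex, supportive care and graft, using one pool of CD45.2 marrow. If the cesium source is still available, replace the top group with your old regimen, because a concurrent control is more useful.

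Weigh daily for two weeks, then twice weekly, with your usual humane endpoints. Decline in the first week suggests gut injury from too much dose, whereas decline around days 10 to 20 suggests graft failure or infection. Bleed at 4, 8 and 16 weeks and score myeloid, B and T cells separately. Granulocytes are the best early guide, since surviving host T cells pull down total chimerism even after good conditioning.

Choose the lowest dose that matches your historical 16-week chimerism without a deeper weight nadir. If only the toxic dose engrafts well, try an intermediate dose or lengthen the gap to four to six hours. Five per group will reveal only large differences, so treat your first real cohort as confirmation.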